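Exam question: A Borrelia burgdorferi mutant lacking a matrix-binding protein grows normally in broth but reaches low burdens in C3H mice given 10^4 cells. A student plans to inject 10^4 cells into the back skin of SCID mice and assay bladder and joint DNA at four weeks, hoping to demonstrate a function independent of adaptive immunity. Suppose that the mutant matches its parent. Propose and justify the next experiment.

Model answer: The design relies on a single generous challenge in a host that offers little resistance. When a measurement reaches its maximum before the underlying capacity does, much of that capacity can vanish unnoticed. Hearing research offers a comparable pattern: sounds emitted by an aged mouse's inner ear can remain strong despite extensive loss of outer hair cells, for reasons that are unsettled.

Here, tissue burden is the reassuring signal and colonizing ability is the hidden quantity. The mutant can draw level, probably because the parent's numbers stop rising. The student would then underestimate the defect and wrongly assign the protein to immune evasion.

The next experiment is a dose titration in SCID mice, since a dose that discriminates in normal mice need not do so in these. Test both strains at 10^3 and 10^4, and select a dose that separates them while keeping the parent reliably infectious and well above the detection limit. Repeat with about ten fresh animals per group, adding a complemented mutant, and report every dose. A gap that complementation closes would demonstrate the independent function. Immune dependence becomes credible only if equality holds near the parent's infectious threshold and the defect in normal mice emerges as adaptive responses develop.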